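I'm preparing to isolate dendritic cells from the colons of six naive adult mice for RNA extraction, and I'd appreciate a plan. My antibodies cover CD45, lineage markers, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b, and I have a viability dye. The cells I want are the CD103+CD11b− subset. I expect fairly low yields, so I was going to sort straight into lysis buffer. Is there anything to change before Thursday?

Your panel will do the job. Colon sorts need extra care when the target is CD103−CD11b+. Nearly a third of that gate carries CD14, and it takes CD26 alongside CD14 to separate the real dendritic cells from macrophages that lack CD64. You are collecting CD103+CD11b− cells, however. Those macrophages are CD103−CD11b+ and fall outside your gate, so the usual strategy applies.

On Thursday, select live singlets that are lineage-negative, CD45+ and MHCII+. Remove Ly6C+ and CD64+ events, gate CD11c+CD24+ cells, and draw your sort gate around the CD103+CD11b− population. Fluorescence-minus-one controls for CD103 and CD11b will help you place its edges.

Take the same length of colon from each mouse and keep the suspensions cold after digestion. Before switching to lysis buffer, sort a small sample into ordinary buffer and rerun it to check purity. Then collect each animal separately in purity mode, record the cell number, and mix and freeze the lysates promptly. You can label the samples as colonic CD103+CD11b− dendritic cells without ordering further antibodies.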